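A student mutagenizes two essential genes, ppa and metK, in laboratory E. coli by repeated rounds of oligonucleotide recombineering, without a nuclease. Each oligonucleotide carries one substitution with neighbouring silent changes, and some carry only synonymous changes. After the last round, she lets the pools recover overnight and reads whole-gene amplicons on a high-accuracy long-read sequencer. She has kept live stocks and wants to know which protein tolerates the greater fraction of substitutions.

**Question 1. Can she answer by counting the substitutions in her current reads?**

She cannot do so reliably. An accurate read shows that an edit was present, but its carrier may be unable to keep dividing. Defective variants can outlast recovery, possibly because spare enzyme capacity delays the damage. They also vanish at gene-specific rates, so early counts flatter the gene that loses them more slowly. A bias of several percentage points could reverse a close result, and changing the editing tool or sequencer does not remove it.

**Question 2. What should she do next?**

She should keep both pools growing until their losses level off. First she estimates coverage as the fraction of designed synonymous edits detected after recovery. She then expands each pool overnight, samples generation zero and splits it into three cultures. She keeps OD600 at or below 0.5 and transfers about 1,000 edited cells per variant, allowing for the many unedited cells. Adding log2(final OD/starting OD) over passages, she samples at 5, 10 and 15 generations.

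At comparable depth per variant, she plots each gene's fraction of edits below about ten reads against generations. Her endpoint is a shared time when both curves are nearly flat. Fifteen generations is a starting plan with limited evidence behind it, so she continues if either curve is climbing.

**Question 3. How should she calculate and check tolerance?**

She divides the substitutions present at that endpoint by those designed, accepting only reads that also carry the matching silent changes, and reports the decrease since recovery. Because passaging can also remove viable slow growers, she examines the trajectories. For variants with at least five starting reads, she regresses log frequency on generations with inverse Poisson variance weights and subtracts the modal slope. Strongly negative survivors are impaired or still disappearing. Finally, she confirms that catalytic substitutions are depleted, compares independently built libraries and reconstructs unexpected survivors individually.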